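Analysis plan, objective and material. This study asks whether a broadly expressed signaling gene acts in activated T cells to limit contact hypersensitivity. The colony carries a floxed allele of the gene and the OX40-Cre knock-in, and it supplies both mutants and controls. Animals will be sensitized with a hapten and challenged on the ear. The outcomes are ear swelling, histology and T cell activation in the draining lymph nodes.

The primary comparison will be made in marrow chimeras. Because this driver also recombines widely in normal epidermis and follicles, differences between intact littermates could originate in keratinocytes, even when T cells become activated. Irradiated, congenically marked hosts lacking Cre will receive Cre-positive marrow carrying either floxed or wild-type alleles. Sensitization will begin after eight to twelve weeks, once chimerism is confirmed. Mutant and control hosts given wild-type marrow will test the epidermal contribution. Attribution to T cells will require dependence on donor genotype, with purified T cell transfer to exclude other marrow-derived cells.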